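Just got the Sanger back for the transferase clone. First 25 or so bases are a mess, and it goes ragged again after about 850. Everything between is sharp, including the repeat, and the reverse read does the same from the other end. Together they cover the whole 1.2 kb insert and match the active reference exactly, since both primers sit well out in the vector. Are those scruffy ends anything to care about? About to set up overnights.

No, those ends are normal for Sanger reads, so go ahead with the overnights. The first 20 to 40 bases are messy because very short fragments resolve poorly, and quality fades at around 800 to 900 as the long fragments run together and the signal drops.

With your primers well out in the vector, the poor starts fall outside the insert, and each read's ragged tail is covered by good sequence from the other. You have the whole 1.2 kb matching the active reference, and the sharp trace through the repeat shows no appreciable mixture of lengths. There is no need to resequence or order an internal primer.

Inoculate from the same colony or patch that gave you the sequenced plasmid, with the usual antibiotic. Tomorrow, freeze some of that culture in 15 to 25% glycerol at −80 °C, and start later cultures from this stock, since repeats can slip with serial passage. Keep the rest of the sequenced miniprep as your backup too.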